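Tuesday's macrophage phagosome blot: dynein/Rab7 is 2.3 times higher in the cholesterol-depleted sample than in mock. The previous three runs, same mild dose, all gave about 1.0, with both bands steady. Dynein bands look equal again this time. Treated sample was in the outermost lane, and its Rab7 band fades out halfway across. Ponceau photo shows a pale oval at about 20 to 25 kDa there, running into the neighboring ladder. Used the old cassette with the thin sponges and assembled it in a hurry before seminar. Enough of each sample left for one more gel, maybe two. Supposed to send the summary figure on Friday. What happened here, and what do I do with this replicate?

This is almost certainly a transfer bubble, helped by thin sponges and hurried assembly. The pale oval sits where Rab7 runs (about 23 kDa) and extends into the ladder, so it can't be biological. Dynein is unchanged, and the lost Rab7 signal inflated the ratio.

I'll exclude this blot, keep the Ponceau photo as the reason, and rerun both samples today in adjacent middle lanes, in duplicate if that leaves enough for another gel. I'll use thick sponges, roll out bubbles, and check the Ponceau before blocking. Quantifying the surviving half band wouldn't be reliable.

If the transfer is clean, the rerun becomes replicate four, whatever it shows. Otherwise, Friday's figure goes out with three replicates showing no change and a note that one was excluded for failed transfer.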